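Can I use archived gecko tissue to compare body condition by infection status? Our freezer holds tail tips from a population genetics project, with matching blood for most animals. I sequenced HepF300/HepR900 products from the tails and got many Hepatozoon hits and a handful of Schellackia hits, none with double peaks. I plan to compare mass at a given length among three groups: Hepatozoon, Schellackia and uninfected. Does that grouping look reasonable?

Your Schellackia group may contain Hepatozoon carriers. When both templates are available, this primer pair tends to amplify Schellackia at the expense of its intended target, so double peaks need never appear. Those geckos currently have unknown Hepatozoon status.

Go back to the blood, since tail tissue reveals noticeably fewer infections. At minimum, test every Schellackia animal with a hemogregarine-specific PCR such as HEMO. Positives become co-infections, negatives become "Hepatozoon not detected," and animals you cannot retest stay unresolved.

Better still, screen all the blood by melt-curve qPCR, which can also find light infections in your "uninfected" group. Standardize extracts to 10 ng/µl, include plasmid standards from 5 to 500,000 copies, and set the cutoff where replicates start differing by more than one cycle. Calibrate melt peaks with controls, and verify second peaks by sequencing. Leave mixed samples out of intensity estimates, because both products fluoresce.

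A Hepatozoon-only result cannot exclude Schellackia either. Masking is documented from few animals, so try known mixtures if co-infection matters to your comparison.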